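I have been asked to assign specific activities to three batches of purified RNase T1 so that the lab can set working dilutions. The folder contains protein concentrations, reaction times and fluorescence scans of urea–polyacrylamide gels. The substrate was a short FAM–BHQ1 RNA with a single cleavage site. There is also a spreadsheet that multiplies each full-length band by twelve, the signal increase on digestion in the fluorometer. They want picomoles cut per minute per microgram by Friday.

Every activity depends on the fraction cleaved, so I need to settle that multiplier first. Twelve describes the probe in solution. In a denaturing gel, most BHQ1 quenching can vanish, probably because the quencher is chemically altered, leaving uncut RNA over half as bright as product. If that happened here, the spreadsheet inflates the remaining substrate, and at low conversion I would report activities several times too low. Everyone would then add too much enzyme.

There is too little evidence for me to borrow another probe's factor. I will run matched amounts of untreated and completely cut RNA under the original gel conditions and scan them unstained. Their background-subtracted ratio, cut over untreated, is my f.

Then I will recompute each fraction as P/(P + f × S), with P the product band and S the full-length band. Using early points where conversion is still linear, I will multiply by picomoles of input RNA and divide by minutes and micrograms.

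Today I can check whether P + 12 × S falls as cleavage advances. With equal loading and no lost material, that would mean twelve is too large.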